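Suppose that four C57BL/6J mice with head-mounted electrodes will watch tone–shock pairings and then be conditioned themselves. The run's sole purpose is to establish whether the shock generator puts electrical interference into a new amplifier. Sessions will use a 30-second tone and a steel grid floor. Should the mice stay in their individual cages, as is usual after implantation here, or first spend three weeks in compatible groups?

One option gives the animals a solitary spell before a standard test, and such spells can leave a state that the test doesn't erase. Mature brain organoid slices, for example, can fail to stick to coated glass after days afloat, possibly because the cut face heals. Likewise, C57BL/6J observers isolated from a day before observation acquire fear less strongly, which is why learning experiments should keep them with cagemates.

To mislead, however, that history must reach the quantity being judged. Here the quantity is electrical pickup, which depends on grounding, shielding and wiring. These mice may well freeze less, but weaker learning cannot create or remove the generator's interference.

Leave them in their usual cages and run the sessions. Compare the traces with the generator on and off, and judge the amplifier on that comparison.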